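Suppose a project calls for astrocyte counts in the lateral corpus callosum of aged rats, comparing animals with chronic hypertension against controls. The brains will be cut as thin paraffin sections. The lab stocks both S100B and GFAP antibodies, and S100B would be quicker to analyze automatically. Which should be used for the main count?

1. Include GFAP by default. In thin paraffin sections of young adult mouse brain, S100B can miss a third or more of lateral callosal GFAP-positive cells while labeling nearly all at the midline. In aged rats this is a risk to check, and the mouse figure must not serve as a correction.

2. Co-stain about three rats per group for S100B, GFAP and DAPI, ideally adding SOX9 or ALDH1L1. Both groups are needed because unequal coverage would bias the comparison.

3. Count confirmed astrocyte cell bodies lacking S100B in blinded z-stacks taken with identical settings. Include the midline as the intended positive control. Stacks help distinguish cell bodies from processes beside unrelated nuclei.

4. Check for S100B-labeled oligodendrocytes, trying an oligodendroglial co-stain first, because they would inflate the count.

5. Let coverage decide before speed. Keep S100B if it misses few astrocytes in both groups, or if correcting two-dimensional scoring removes the gap. If it misses many, or unequal shares, use GFAP and report GFAP-positive cells, without claiming that they are all the astrocytes.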